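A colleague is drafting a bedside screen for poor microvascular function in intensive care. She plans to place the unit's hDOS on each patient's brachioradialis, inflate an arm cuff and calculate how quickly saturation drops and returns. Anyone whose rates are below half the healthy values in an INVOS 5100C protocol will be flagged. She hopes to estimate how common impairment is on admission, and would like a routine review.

These rates come from light that has passed through skin, fat and muscle and then been converted to saturation by a model. The INVOS works from continuous light intensity, whereas hDOS fits photon arrival times. Each slope is therefore a product of both the arm and the instrument.

That matters for the proposed cutoff. In healthy young forearms, the hDOS fall is already about half the INVOS fall, or less, and recovery is slower, despite similar baselines. Her screen could flag entirely healthy people. The hDOS fall is similarly slow in intensive care patients, although the gap between the devices has not been established in that population. She should plan for it and check.

I recommend these revisions.

1. Above all, obtain the healthy reference with hDOS, using the patients' probe geometry and muscle. With 2.5 cm separation and around 4 mm of fat, reasonable starting figures are 70% at rest, an early drop of 4 points per minute and a return of 1 point per second.
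2. Standardise on 3 minutes at 50 mmHg above systolic, and verify that the finger pulse disappears. A sustained slope would give a low near 60%. This timing is practical, without being proven superior to a saturation target.
3. Run a few volunteers first, ideally repeating with the INVOS at the same site after 30 minutes.
4. Set their first-minute slopes, minima and recovery rates beside the borrowed values. Discard any borrowed value that misses by more than the volunteers differ among themselves. This detects a gross mismatch, but neither explains it nor validates a diagnostic cutoff.
5. Record fat thickness, as patients and controls who differ in fat or tissue scattering may not be fairly comparable.

The project should go ahead once the INVOS thresholds have been replaced by a comparison with controls measured on hDOS.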